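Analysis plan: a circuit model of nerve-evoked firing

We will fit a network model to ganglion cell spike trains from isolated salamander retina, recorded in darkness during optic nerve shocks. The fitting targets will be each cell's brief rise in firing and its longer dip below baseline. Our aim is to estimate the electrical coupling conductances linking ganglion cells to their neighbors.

Fitting both phases through coupling is the natural first choice, but it risks inflating the conductances. Gap-junction block usually abolishes the dip and spares the rise, for which altered intrinsic excitability is one unproven explanation.

We will therefore score each phase in the same cells before and during 100 µM meclofenamic acid, and confirm uncoupling. Cells lacking antidromic spikes will get the same test. Persisting excitation will receive its own model term with no assigned mechanism. Only components that disappear while baseline firing and existing antidromic spikes persist will constrain the coupling conductances.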